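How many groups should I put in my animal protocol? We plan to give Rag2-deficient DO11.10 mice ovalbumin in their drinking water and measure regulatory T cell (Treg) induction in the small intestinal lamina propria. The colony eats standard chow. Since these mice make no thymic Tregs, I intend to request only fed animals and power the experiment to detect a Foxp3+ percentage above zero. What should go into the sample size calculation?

Add an untreated group, because zero is an unsafe baseline. Chow-fed mice of this strain that have never received ovalbumin can have a higher Foxp3+ percentage among gut CD4+ T cells than wild-type mice, despite having no Tregs in the thymus and very few in the spleen. A test against zero could succeed even if feeding did nothing.

Results differ between labs, so get your numbers from a pilot in your own colony. In untreated mice, measure the Foxp3+ percentage among live CD4+ cells carrying the transgenic receptor, in both lamina propria and spleen. A clear excess in the gut shows a background that the spleen would hide.

Then plan for a difference between two groups. For 80% power at a two-sided 5% significance level, you need roughly 16 × (s/d)² mice per group, where s is the standard deviation between mice and d is the smallest rise worth detecting. Estimate s from the pilot's gut values, allowing for fed mice varying more.

Request the pilot, a fed group and a plain-water group on the same chow, and collect lamina propria from all three.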